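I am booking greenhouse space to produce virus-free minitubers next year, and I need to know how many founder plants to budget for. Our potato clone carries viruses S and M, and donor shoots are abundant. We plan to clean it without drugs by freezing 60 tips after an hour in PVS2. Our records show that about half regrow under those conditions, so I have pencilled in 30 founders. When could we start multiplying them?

Budget for only a few founders, obtained by freezing several hundred tips after a PVS2 exposure long enough to cut regrowth to 3–5%. Your 30 plants would probably all remain infected, and shortening or modestly extending the hour is unlikely to change that. Locate the exposure by trying 120, 135 and 150 minutes at 22°C, always followed by freezing.

Evidence for this target is sparse, so keep the booking provisional. Allow at least six months after the main freeze, for RT-qPCR at three months and confirmation after three more in the greenhouse.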